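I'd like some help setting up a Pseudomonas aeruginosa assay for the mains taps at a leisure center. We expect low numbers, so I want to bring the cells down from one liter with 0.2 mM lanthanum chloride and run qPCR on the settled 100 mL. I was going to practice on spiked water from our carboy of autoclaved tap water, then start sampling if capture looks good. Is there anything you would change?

I would swap the carboy for fresh water from the center. Good capture in autoclaved water can shrink to around a tenth in non-autoclaved tap water, which is what you'd get by keeping any 100 mL of the liter.

Putting bicarbonate in first helps several species, to quite different degrees. I can't promise it for Pseudomonas, so test it directly.

1. Add roughly 10⁶ CFU of your strain to each of four non-autoclaved liters.
2. Make two of them 20 mM in sodium bicarbonate.
3. Add LaCl₃ to 0.2 mM in every bottle, stir for 20 minutes and leave for an hour.
4. Separate the top 900 mL, homogenize the bottom 100 mL and run qPCR on DNA from each.
5. Convert concentrations to total copies using those volumes, and find the percentage in the bottom portion.

Recheck with low spikes, where capture is harder to predict. Keep your recipe if it tops 60% unaided, and add bicarbonate if it plainly lifts capture from about 10%. If both miss your detection needs, switch concentration methods.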